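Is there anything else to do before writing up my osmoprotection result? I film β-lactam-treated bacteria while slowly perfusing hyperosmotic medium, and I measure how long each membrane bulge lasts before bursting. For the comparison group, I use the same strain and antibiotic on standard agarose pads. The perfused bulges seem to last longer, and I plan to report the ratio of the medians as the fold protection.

You need a different denominator. Perfusion alone can lengthen lifetimes, and one reason is that it can detach bulges, which escape the growth that would burst them. Collect a flow-only control with identical hardware, rate, antibiotic and medium change, leaving out the osmolyte. In both groups, log visible gaps or independent movement as detachment, an outcome competing with rupture. Publish the proportion detached and the lifetimes both with and without them. Detachment's contribution is still uncertain, so inspect your longest radius traces for flattening after separation.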